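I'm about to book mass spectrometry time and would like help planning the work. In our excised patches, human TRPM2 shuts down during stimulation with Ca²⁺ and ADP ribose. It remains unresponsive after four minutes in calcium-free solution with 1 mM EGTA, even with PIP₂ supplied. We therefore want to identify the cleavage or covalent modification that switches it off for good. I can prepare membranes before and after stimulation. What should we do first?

Start with one more patch experiment, because your recordings don't yet establish a permanent change. Your solution still holds about 1 nM free Ca²⁺, and inactivated human TRPM2 appears to grip Ca²⁺ so strongly that this blocks its return. Binding alone could explain the silence.

Bring Ca²⁺ down to low picomolar levels with 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, adjusted to pH 7.1 with NaOH. Include 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout. The wash must lack Mg²⁺, a competitor for CDTA, and ADP ribose, which reinforces the trapped state.

Inactivate, repeat your four-minute EGTA wash and test, then follow with four minutes of CDTA and test again. Use rapid exchange and 1–2 s pulses, as revived channels shut down quickly.

If current returns only after CDTA, those channels were not permanently disabled, and I would postpone the booking. Expect incomplete recovery, which leaves the remainder unexplained. Evidence for this mechanism is qualitative, CDTA might also remove structural metals, and recovery here says little about intact cells.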